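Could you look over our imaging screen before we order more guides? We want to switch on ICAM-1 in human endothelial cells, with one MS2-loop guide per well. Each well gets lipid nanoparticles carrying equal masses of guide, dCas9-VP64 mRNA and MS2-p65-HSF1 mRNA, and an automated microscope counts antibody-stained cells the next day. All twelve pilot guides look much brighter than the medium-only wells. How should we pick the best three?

First titrate the MS2-p65-HSF1 (MPH) mRNA separately against a scrambled MS2-loop guide. Excess MPH can activate promoters without targeting, so your bright wells do not yet validate any guide.

Start near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide), treating this as provisional for endothelium. Using separate particles, fix dCas9-VP64 at 80 ng and guide at 100 ng per 100,000 cells. Vary MPH from 100 to 0.1 ng, plus zero, imaging candidate and scrambled wells throughout. Rank your guides at the lowest dose that nearly maximises the difference in percent positive while scrambled wells resemble untreated ones.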